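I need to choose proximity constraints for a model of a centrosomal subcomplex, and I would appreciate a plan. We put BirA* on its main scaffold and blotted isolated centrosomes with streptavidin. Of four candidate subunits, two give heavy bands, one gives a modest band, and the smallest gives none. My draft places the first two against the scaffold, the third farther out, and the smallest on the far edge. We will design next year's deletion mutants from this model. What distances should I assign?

Assign no distances from these intensities, and test the smallest subunit before designing mutants around its position. Your draft assumes that all four proteins take up biotin equally well. A better approximation is:

band signal ≈ quantity near the enzyme × proximity factor × capacity to be biotinylated.

A subunit with little of that capacity could touch the scaffold and still leave a blank. Placing it on the edge could send your deletion series after the wrong regions.

Start by checking whether any nearby ligase is known to label each of your five proteins well. A known poor substrate should be faint even as a bait, with brighter neighbors. For the others, a dominant fusion band is a reasonable working expectation.

Next, secure the band assignments. Use a ligase-only preparation to identify background, including endogenous biotinylated proteins. Probe strips from a single wide membrane separately with streptavidin and subunit antibodies, then reassemble them to confirm that the smallest subunit survived isolation.

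The decisive experiment is to fuse the ligase to that smallest subunit. Do likewise for the modestly labeled one, and for anything hidden under the scaffold fusion. Validate each construct by centrosomal localization and labeling of other proteins, however dim its own band. If nothing is labeled, examine expression, ligase function and the biotin supplement.

Then combine the directions. If the small subunit labels the scaffold strongly while its tagged and native forms remain faint, treat it as a neighbor and a probable poor substrate. Too few accessible lysines could be responsible, but the blot cannot establish that. If it labels itself well, the first blank may involve tag position or abundance. If both directions are negative, leave its position unconstrained.

For the model, enter only a loose proximity constraint wherever either direction gives strong, specific labeling. The roughly 10 nm reach is measured from the ligase, and it implies neither direct binding nor any particular affinity.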